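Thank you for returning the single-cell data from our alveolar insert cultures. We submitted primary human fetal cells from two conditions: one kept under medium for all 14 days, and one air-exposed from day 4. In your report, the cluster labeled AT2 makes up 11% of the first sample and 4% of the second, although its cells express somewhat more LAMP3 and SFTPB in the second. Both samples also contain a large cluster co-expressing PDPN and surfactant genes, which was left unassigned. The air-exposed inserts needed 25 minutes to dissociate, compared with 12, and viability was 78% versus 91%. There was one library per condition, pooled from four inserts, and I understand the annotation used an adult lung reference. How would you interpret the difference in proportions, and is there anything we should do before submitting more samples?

The difference is plausibly real. Fetal AT2 cells tend to accumulate better submerged, while air matures them, so a day 4 lift could leave fewer, more mature cells. One library per condition cannot establish that, and the longer digestion and lower viability could also have skewed recovery. The PDPN/surfactant cluster is probably immature cells that an adult reference fits poorly, so small annotation shifts could change both percentages.

Before submitting more, I would do the following:

- Stain intact inserts from both conditions for HTII-280, LAMP3 and PDPN, counting by HTII-280 since immature cells also express surfactant proteins. If the gap persists, dissociation is unlikely to explain it.
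- Reannotate against a fetal lung reference, checking the unassigned cluster for doublets, ambient RNA, SOX9 and CLDN4.
- Match digestion times and aim for over 85% viability, recording yield per insert, or use nuclei if that fails.

Then submit three independent cultures per condition, ideally from different donors, multiplexed to save cost. If you want both numbers and maturity, try 7 to 14 days submerged followed by a week at air, with age-matched controls.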